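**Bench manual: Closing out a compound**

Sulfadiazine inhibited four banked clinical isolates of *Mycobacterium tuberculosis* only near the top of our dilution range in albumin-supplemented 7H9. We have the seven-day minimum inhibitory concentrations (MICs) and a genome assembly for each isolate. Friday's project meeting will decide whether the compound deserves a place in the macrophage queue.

Recording "inactive" now could discard a drug that works intracellularly against some isolates. Macrophages appear to supply vitamin B12, which 7H9 omits. B12 shuts down the backup methionine synthase MetE, so strains with faulty MetH, such as CDC1551, trap their folate and become far more sulfonamide-sensitive.

1. Search the assemblies for metH truncations, and include a MetH-intact reference, because the effect depends on genotype.
2. Repeat all MICs with no supplement, with 1 µM light-protected cyanocobalamin, and with cyanocobalamin plus 1 mM L-methionine. Raise B12 until the MICs stabilize, so that you see the full shift.
3. Discard any MIC whose matching drug-free wells fail to grow, since B12 alone can starve defective cells.
4. Divide each unsupplemented MIC by its B12 counterpart. A large quotient indicates sensitization, and its persistence with methionine weighs against mere starvation.
5. Compare treated and untreated macrophage colony counts at 0 and 72 hours in 10% fetal bovine serum, because the supporting evidence covers few strains. Use both genotypes, and claim broad activity only if MetH-intact bacteria respond.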